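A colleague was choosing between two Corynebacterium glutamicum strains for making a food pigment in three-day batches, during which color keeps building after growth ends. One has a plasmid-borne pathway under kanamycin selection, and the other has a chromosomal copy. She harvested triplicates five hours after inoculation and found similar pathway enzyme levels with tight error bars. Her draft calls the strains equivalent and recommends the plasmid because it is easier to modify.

The measurements support equivalence at five hours, but the recommendation concerns three days. Expression can diverge as growth ends, and kanamycin does not ensure that a plasmid keeps supplying enzyme. Sampling early to avoid late variation may remove the very behavior that separates a good producer from a poor one.

The main revision is to move the harvest. She should map both growth curves and collect triplicates when each first flattens, before any decline in density. The pH regime should match, as should antibiotic exposure where resistance allows. Each enzyme should be measured against peptide standards and expressed per microgram of soluble protein.

If funds permit, she should also sample the new cultures in early exponential growth and calculate retention as late abundance divided by early abundance. Retention clearly under one means expression is fading. It does not reveal why, so plasmid loss and deletions need their own tests.

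Support for this timing is limited and comes from other bacteria. Final pigment titers provide her check, and they should determine the recommendation if the two rankings differ.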